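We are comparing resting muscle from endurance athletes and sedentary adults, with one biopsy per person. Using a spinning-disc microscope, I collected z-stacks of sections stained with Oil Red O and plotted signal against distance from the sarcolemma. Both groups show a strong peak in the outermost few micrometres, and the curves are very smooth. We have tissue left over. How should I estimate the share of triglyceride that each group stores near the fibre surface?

Integrating those curves could overstate the surface share. Oil Red O tends to displace the apparent distribution outwards, perhaps by colouring membrane lipids and obscuring droplets in background. The same dye can make exercise losses seem purely peripheral. Optical sectioning cannot correct what a stain labels, and the error need not cancel between groups with different droplets.

Rebuild the profiles with BODIPY 493/503. Arrange fixed sections from both groups on each slide, immunolabel fibre type and laminin, and stain for 20 minutes protected from light. Acquire stacks within about 24 hours using 488 nm excitation, and document the emission filter.

Sample at least 13 fibres per type from each person, holding thresholds constant. The surface share is 100 × stained area in the outer band / total stained area. Also give content as 100 × stained area / region area, because fibre size affects the share. Try band widths of 2 µm and 5 µm, and test region by group.

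The dyes have been compared only in a narrow population, so verify any important group difference with electron microscopy.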